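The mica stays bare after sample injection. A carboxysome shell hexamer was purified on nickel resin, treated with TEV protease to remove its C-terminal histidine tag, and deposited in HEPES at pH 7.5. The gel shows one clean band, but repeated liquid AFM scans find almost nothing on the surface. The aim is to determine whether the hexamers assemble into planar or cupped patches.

Return to the uncleaved protein, because cleavage probably removed its anchor to the negatively charged mica. Deposit 50–100 ng in MES or phosphate at pH 6.5 without divalent cations, and rescan for up to an hour. Mild acidity adds charge to the histidines, and the flexible tag likely leaves the sheet room to bend. If nothing binds, try pH 6.0.

Magnesium and much more cleaved protein may restore coverage, but direct adhesion can flatten the cups you are looking for. This explanation rests on one protein family, so check that your tagged layer stands slightly taller than the hexamer itself.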